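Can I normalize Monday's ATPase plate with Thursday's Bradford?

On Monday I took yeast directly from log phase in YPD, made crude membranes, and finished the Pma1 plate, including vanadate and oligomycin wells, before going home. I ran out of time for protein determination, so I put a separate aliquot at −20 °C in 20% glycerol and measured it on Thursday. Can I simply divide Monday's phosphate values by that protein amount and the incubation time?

Best answer: Yes, divide as you normally would.

The freezer causes trouble when thawed membranes are used for the activity measurement. Pma1 then loses something like half its activity, even with glycerol. If the cells were also deprived of glucose, which alone costs around 80%, the pump may be undetectable, with oligomycin-sensitive enzymes supplying all the apparent vanadate response.

Your plate was finished on preparation day, using membranes from fed cells. Only the protein aliquot was frozen, and a Bradford assay does not require active enzyme. Saving a separate portion for it is good practice.

Assuming you resuspended that aliquot thoroughly and matched the buffer in your standards, multiply its concentration by the volume added to each well to get milligrams. Divide nmol phosphate by milligrams and minutes. Then do the normal arithmetic for your wells, taking the drop caused by vanadate minus the drop caused by oligomycin.

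Do not scale the answer up for storage losses. Monday's readings already describe fresh membranes, and there is no need to repeat the plate.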